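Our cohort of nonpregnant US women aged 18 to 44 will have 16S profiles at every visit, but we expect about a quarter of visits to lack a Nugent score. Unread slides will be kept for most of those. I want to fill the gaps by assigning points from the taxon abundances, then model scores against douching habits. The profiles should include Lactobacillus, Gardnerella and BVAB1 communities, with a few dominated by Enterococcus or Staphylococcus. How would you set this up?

Those few Enterococcus and Staphylococcus profiles are the ones to watch. Your rule would give them four points for absent lactobacilli, yet they often score 0–3, which may reflect a small proportion of lactobacilli still being plentiful on the slide. You would be inventing intermediate scores for these women. Their low scores do not make them Lactobacillus-dominated either.

Flag profiles with little Lactobacillus, Gardnerella or BVAB1 (IV-C), and assign subtypes, for example with VALENCIA. Keep Enterococcus (C2) and Staphylococcus (C4) distinct. From complete visits, take one blindly scored slide per woman and calculate each subtype's frequencies of 0–3, 4–6 and 7–10.

As an initial approach, draw each missing category from its subtype's frequencies, repeating across several imputed datasets. Trust those draws only after they agree with newly read, masked slides. Outside IV-C, the usual relationship largely holds.

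With only a few C2 and C4 samples, you will probably lack enough pairs, so have their stored slides read and leave the score missing wherever no slide exists.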